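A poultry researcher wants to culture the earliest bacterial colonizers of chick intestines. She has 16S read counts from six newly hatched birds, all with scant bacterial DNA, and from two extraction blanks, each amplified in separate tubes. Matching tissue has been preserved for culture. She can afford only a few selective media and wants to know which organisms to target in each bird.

Choosing media requires knowing which detections came from the bird, so consider how templates reach a tube.

A reagent contaminant averaging m copies per PCR misses a reaction with probability exp(−m). For most contaminants, m is about one or less. At m = 0.2, even four blank reactions all miss it with probability exp(−0.8), nearly half. Subtracting blanks could therefore leave her buying media for reagent DNA.

When m is large, the contaminant reaches practically every tube and competes with that tube's other templates. Sporadic contaminants, starting from fewer copies, should generally finish below it.

She should therefore confirm that her separately amplified blanks share a dominant contaminant, list each blank's top five, and define C as the highest abundance any of those reaches in the bird being assessed. Taxa above C get first claim on media. Those between 0.2 × C and C are tentative targets if absent from every blank. Lower ones justify no purchase. The 0.2 is empirical and needs checking locally.

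Without a consistent contaminant, she should target only taxa that recur in replicate PCRs and are unexplained by controls.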